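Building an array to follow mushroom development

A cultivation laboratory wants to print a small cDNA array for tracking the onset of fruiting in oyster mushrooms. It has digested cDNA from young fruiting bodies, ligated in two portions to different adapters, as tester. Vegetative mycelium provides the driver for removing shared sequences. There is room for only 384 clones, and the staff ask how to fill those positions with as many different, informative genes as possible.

The array's diversity depends on the library behind it. In suppression subtractive hybridization, a long first annealing reduces redundancy and background, but it pays only if the second is driven harder.

Exponential amplification requires duplexes with a different adapter at each end, assembled from strands still unpaired when the portions meet. After a long incubation these are so scarce that annealing has practically ceased. Simply extending the first step past about 18 hours can therefore leave nothing to print. Fresh driver contributes no adapters, and more PCR cycles may not help. Additional polyethylene glycol (PEG) restores pairing by increasing effective concentration.

1. Set up each tester separately, using about 10 ng with 600 ng of driver in 5 µl of hybridization buffer containing 5% PEG 6000–8000.
2. Cover with oil, denature, and incubate at 68 °C for about 45 hours.
3. Unite the reactions without denaturing again, and **bring PEG to 15%**. The stock volume is V × (target − current)/(stock − target), where V is the pooled volume. With 55% stock, this is 10 × 10/40 = 2.5 µl.
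4. Continue hybridizing for 24 hours.
5. Dilute, fill in the ends and amplify by nested suppression PCR.
6. Confirm that product is present. Compare it with starting cDNA by dot blot or quantitative PCR. A known or spiked tester-specific marker should rise, while abundant and rare shared transcripts should settle at similarly low, detectable levels.
7. Clone the best-enriched library that amplifies reliably, and screen for distinct inserts to print.

Support for these settings is narrow and comes from mammalian cells. Input, complexity, salt and PCR sensitivity all shift the failure time, so first try several durations, each with and without the PEG increase. Where an increase is impossible, settle for about 8 hours and more background. Expect the array to favor on/off genes, since modestly induced ones will probably gain less.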